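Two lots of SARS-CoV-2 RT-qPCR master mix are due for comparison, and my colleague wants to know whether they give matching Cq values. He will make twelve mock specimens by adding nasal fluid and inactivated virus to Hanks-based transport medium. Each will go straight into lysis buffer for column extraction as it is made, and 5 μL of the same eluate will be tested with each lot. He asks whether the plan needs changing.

The collection liquid deserves thought when specimens will wait or enter the reaction unpurified. SARS-CoV-2 RNA in spiked nasal fluid keeps for three days at room temperature in water containing proteinase K, and that liquid allows about 13 μL of direct input in BEARmix reactions, whereas more than about 1 μL of Hanks-based medium inhibits them. His specimens, however, are extracted the moment they are made. They spend no time in storage, and the column washes the medium away before amplification. He should run the comparison as planned, with 5 μL of eluate per reaction.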